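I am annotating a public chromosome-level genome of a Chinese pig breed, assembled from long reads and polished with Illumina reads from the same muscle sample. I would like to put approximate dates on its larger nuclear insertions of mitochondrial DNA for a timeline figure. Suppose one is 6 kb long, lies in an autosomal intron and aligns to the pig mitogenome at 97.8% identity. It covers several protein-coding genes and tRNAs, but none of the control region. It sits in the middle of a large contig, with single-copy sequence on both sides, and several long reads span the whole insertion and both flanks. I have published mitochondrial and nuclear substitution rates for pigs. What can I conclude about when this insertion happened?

A 2.2% difference over 6 kb amounts to about 130 sites, enough that counting error would be modest. The tempting calculation divides that distance by the sum of the mitochondrial and nuclear rates, since both copies have changed since separating. First, though, I need to consider how those bases reached the assembly.

The muscle extract contained this nuclear locus along with a great excess of real mitochondrial DNA. At the long-read stage, mitochondrial molecules could have been joined falsely into a chromosome, but several reads spanning the insertion and both unique flanks make that very unlikely. The absent control region also removes the stretch most troubled by repeats and repeated substitutions.

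Next came polishing. A 150-base mitochondrial read would differ from this insertion at only about three positions, so it could align readily. If the mitogenome was included as a mapping target, most such reads should have gone there. If it was absent, they could have piled onto the insertion, vastly outnumbered the nuclear reads and replaced its distinctive bases with modern mitochondrial ones. Unique flanks would protect only the ends, and the spanning reads establish the structure without vouching for the polished sequence.

The surviving differences don't clear it, because overwriting can be patchy. Some could even reflect this animal's own mitochondrial haplotype, since Chinese and European pig mitogenomes differ appreciably. Overwriting would generally make an old insertion look young, by an amount I cannot recover from the identity alone.

The remaining worries seem smaller. An intronic copy is probably evolving nearly neutrally, and saturation is slight at this distance. The mitochondrial rate must suit these genes and this timescale, but that mainly widens the interval.

I conclude that the insertion is very probably real, but I would not date it from 97.8%. I would rebuild its consensus using only long reads anchored in the nuclear flanks, compare that with this animal's mitogenome, and divide the corrected distance by the summed rates, plotting a broad range. If those reads cannot support an accurate consensus, it stays undated. I am confident the polishing risk warrants this, although I don't know that overwriting occurred.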